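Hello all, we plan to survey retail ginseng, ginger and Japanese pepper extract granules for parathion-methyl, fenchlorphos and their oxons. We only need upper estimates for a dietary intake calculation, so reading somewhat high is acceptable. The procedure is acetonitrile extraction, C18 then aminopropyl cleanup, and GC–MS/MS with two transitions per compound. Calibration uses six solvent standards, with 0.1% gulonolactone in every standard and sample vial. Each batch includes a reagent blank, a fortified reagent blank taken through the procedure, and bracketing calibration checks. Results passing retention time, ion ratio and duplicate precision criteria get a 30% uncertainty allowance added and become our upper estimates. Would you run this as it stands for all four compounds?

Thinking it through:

What would spoil an upper estimate? Only reading low. Contamination and coeluting peaks mostly read high, and the blanks and ion ratios address them. Bracketing checks cover drift in the standards. So I concentrate on residue that is present but undercounted.

Can I rely on matrix enhancement to keep results high? Plant extracts often shield active sites in the inlet, so organophosphates respond better than in plain solvent. But gulonolactone already gives your standards some of that benefit. It removes part of the assumed safety margin. Does adding it to every vial equalise the responses? Not necessarily. Ginger and Japanese pepper contain pungent and oily constituents that can survive cleanup. These could alter the protection or hinder transfer to the column. A sample could then respond less than a protected standard.

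Which compounds worry me most? The oxons do. They are more polar and more easily hydrolysed than their parents. They could also be lost before injection, through reaction with the sample or poor extraction from dry granules. I expect the parents to behave better, although nothing here demonstrates it.

Would the controls reveal such a loss? The fortified reagent blank would catch losses caused by the cartridges alone. It contains no granules, so it misses anything they cause. Both transitions would fall together, preserving the ion ratio. Duplicates could agree and both be low. Is 30% enough cover? Only when overall recovery exceeds about 77%. A vanished peak gets no correction at all.

I would therefore not run this unchanged for all four. I see a real risk of low oxon results, though I cannot say in which product. I would spike each product type with all four compounds before extraction, near the reporting limit. Then I would correct results and reporting limits for any low recovery before adding the allowance. Where a spike largely disappears, that compound has no defensible upper estimate.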